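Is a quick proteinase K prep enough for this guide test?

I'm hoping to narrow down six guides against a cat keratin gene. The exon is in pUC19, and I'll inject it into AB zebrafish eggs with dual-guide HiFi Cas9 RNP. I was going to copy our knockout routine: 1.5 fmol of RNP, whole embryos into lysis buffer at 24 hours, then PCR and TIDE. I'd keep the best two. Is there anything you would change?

Your target is on an injected plasmid, whereas your routine was built for chromosomes. With plasmid targets in zebrafish, whole-embryo lysate shows too little editing, so an active guide can look dead. That is bench know-how rather than a formally documented result, but do change the prep. Most likely, plasmid stranded in the cytoplasm stays unedited and dominates the PCR.

Start at 3 fmol of RNP, delivered to the yolk after 10 pg of plasmid into the cell. The bigger change is isolating nuclei. At 24 hours, dechorionate 20 embryos, wash them three times in ice-cold buffer (125 mM NaCl, 5 mM MgCl2, 100 mM glycine, 20 mM HEPES pH 7.6), and homogenize in 20 μl. Pellet at 10,000×g, resuspend in 200 μl, underlay with 200 μl of cold 1 M sucrose in PBS, and spin at 5,000×g. Do the sucrose step twice, with every spin lasting 8 minutes at 4°C.

Now give that pellet your proteinase K treatment, amplify with backbone primers, and keep the two guides that TIDE ranks highest.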